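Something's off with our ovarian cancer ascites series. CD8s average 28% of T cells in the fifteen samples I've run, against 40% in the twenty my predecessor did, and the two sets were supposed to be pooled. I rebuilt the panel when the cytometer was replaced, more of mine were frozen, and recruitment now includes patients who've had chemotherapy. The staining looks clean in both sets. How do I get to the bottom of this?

Don't pool yet. I'd check these in order:

1. Patient mix is my narrow favourite, since chemotherapy can alter T cell subsets. Compare untreated patients only, plotting individual values, as ascites varies enough for chance to contribute.
2. The panel or gating may differ despite clean staining. Regate both sets identically. Extra double-negative T cells in yours suggest missed CD8s, so check the clone and titration. If you added a CD14 dump, it could remove CD8s that have acquired CD14 from myeloid cells. Their frequency in ovarian ascites is uncertain, so look for lymphocyte-sized CD3+CD8+ singlets among the dumped events.
3. Freezing can skew recovery, though usually less than this. Compare your fresh and frozen cases, then split the next sample.

The most direct test is to run five or so of your predecessor's banked samples on your panel. Matching the original values largely clears both panel and freezing. If the gap remains unexplained, analyse the series separately or adjust for series and treatment.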